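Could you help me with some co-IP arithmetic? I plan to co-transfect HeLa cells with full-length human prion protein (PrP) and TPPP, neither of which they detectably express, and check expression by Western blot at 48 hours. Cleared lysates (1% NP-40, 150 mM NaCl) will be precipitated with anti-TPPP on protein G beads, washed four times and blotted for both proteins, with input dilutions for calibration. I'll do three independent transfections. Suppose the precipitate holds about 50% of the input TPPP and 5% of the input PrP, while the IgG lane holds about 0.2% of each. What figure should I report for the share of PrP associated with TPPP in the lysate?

Follow a PrP molecule through your experiment. It enters the ER as it is made, acquires a GPI anchor and spends most of its life facing a lumen or the outside of the cell. TPPP stays in the cytosol, so the two are largely separated until NP-40 dissolves the membranes. Much of their binding could therefore begin in the tube. That would matter for a claim about living cells, but you are asking about the lysate, where those complexes count.

Next, PrP meets the beads and antibody, and could stick without TPPP. Your IgG lane measures that at 0.2%, against 5% with anti-TPPP. Background would need to be about 25 times higher to explain the signal, which is unlikely with matched IgG unless the antibody cross-reacts with PrP.

Finally, bound PrP sits through four washes, during which it can dissociate with little chance of rebinding. Any loss lowers your estimate, so keep the washes cold and quick, and describe the result as association that survives washing.

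You recovered only half the TPPP, so presumably only half the complexes, assuming the antibody captures free and PrP-bound TPPP equally. Subtracting background and correcting for recovery gives (5 − 0.2)/(50 − 0.2), or 9.6%. Report that about 10% of the PrP in the cleared lysate is stably associated with TPPP, calculating it for each transfection and giving the uncorrected 5% alongside.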